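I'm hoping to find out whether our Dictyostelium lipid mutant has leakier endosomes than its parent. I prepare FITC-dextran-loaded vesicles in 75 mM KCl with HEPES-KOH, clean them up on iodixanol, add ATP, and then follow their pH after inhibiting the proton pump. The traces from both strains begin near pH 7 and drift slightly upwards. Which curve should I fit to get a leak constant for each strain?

Remake the vesicles before fitting, because yours have little gradient left to lose. Isolation in more than about 25 mM monovalent ions can make them stick together and alkalinize. A long iodixanol run can also cost acidity, and ATP may rescue neither loss.

1. Above all, change the buffer from lysis onwards. Combine sucrose (210 mM), HEPES (20 mM), K₂SO₄ and NaCl (6 mM each), and MgCl₂ and fresh dithiothreitol (1 mM each). Set pH 7.3 with Tris, as KOH adds potassium.
2. Drop the iodixanol. After cold clearing spins, pellet at 20,000×g for ten minutes.
3. Take up the pellet in that buffer plus 1 mM ATP and 10 mg/ml bovine serum albumin. Assay straight away without diluting the sucrose.
4. Look for a starting pH in the low sixes that collapses with 2 µM nigericin. Reports on salt disagree, so also compare pH and clumping in an osmotically matched KCl preparation.
5. Inhibit the pump and fit pH(t) = final pH − (final pH − initial pH) × exp(−kt). Compare k between strains, remembering that luminal buffering and vesicle size also affect it.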